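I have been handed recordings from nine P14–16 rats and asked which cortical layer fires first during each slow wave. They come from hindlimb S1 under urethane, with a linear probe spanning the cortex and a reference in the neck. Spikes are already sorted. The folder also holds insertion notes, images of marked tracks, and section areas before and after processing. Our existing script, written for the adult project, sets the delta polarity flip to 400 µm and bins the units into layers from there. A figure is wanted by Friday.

The firing order will only be as good as my layer labels, and that 400 µm anchor is wrong for pups. Their layers are about as thick as an adult's, but the middle-layer sinks that pull the reversal upward are still immature. With layer VI dominating, I should expect a gradual flip around 750–900 µm, in layers IV–V. The script would shift every unit roughly 350–500 µm upward, and I could report early layer V firing as a superficial onset. Shrinking the template for a smaller brain would add to the error.

So I will rebuild the labels first.

1. I will recover the pial position from the insertion notes and express every contact as a depth below it. I will also check that the files retain the neck reference, since local re-referencing distorts the profile.
2. I will filter at 0.5–3 Hz and calculate mean squared voltage per contact. I expect weak signals, with positive waves near 200 µm and negative ones near 1,500–1,600 µm, though those two depths are anatomical estimates.
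3. I will locate each trough, confirm opposite signs in simultaneous waves across it, and record the median depth and spread. A barely visible reversal, or no clear deep power peak in the youngest pups, need not mean a bad insertion.
4. For unclear profiles I will calculate −[V(z+h) − 2V(z) + V(z−h)]/h², with z as depth and h as contact spacing. This is proportional to current source density, and I expect mostly deep sinks.
5. I will draw layer boundaries from the tracks, dividing their depths by √(area after / area before). The expected reversal range rests on few animals, so these sections are my check on it.
6. I will assign each unit through its largest-amplitude contact, flagging those near boundaries.

Only then will I align spikes to slow-wave onset and compare latencies by layer within each rat.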